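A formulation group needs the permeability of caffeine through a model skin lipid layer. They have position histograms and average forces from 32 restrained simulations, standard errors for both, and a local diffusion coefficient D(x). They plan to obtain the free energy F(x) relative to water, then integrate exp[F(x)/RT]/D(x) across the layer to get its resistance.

Most people would first smooth with noise fixed at the standard errors. But each residual is sampling error plus model mismatch, so, assuming independence, σ² = σ²(sampling) + σ²(mismatch). Omitting the second term can collapse a Gaussian process's learned length scale, creating bumps that the resistance integral exponentiates.

Therefore write C = K + blockdiag(σf²I, σd²I), with K the joint value and derivative covariance. Sample histogram noise σf and force noise σd together with the kernel parameters, then integrate each drawn profile. Evidence remains limited, so cross-check F against weighted histogram analysis.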